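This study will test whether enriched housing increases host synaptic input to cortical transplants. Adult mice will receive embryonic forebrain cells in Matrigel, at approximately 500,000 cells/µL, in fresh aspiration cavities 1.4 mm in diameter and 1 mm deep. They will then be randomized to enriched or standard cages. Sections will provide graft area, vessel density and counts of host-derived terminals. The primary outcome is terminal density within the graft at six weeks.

The conventional approach uses 50% Matrigel for firmness and treats poor grafts as surgical noise. However, even 1:2 or 1:3 Matrigel to medium can cause variable size and border gaps, which could obscure a housing effect on input.

Our default will therefore be 1:4, about 2 mg/mL, which can set here despite falling below the standard 3-4 mg/mL. After rinsing to hemostasis, we will deliver 1.54 µL (πr² × depth) of cold suspension, add approximately 0.5 µL for absorption, and allow 10-30 minutes before sealing.

Because evidence is sparse and inconsistent across laboratories, a two-week pilot will compare 1:3, 1:4 and 1:5. Selection will rest on mean area, its coefficient of variation, border gaps and cellular evenness. Vessel density relative to contralateral cortex will be analyzed separately, since 1:5 may yield smaller but better-vascularized grafts. A nonsignificant difference will not establish normal density. Gaps despite setting will prompt further dilution first.

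Both housing groups will receive the selected ratio from one lot of recorded concentration. Terminal density will be compared using one value per mouse.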